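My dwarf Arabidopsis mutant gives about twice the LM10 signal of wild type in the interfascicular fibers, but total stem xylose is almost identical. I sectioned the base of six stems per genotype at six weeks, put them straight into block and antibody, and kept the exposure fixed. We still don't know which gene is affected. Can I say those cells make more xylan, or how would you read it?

Not yet. LM10 reports accessible epitope, and with stem xylose unchanged, my first reading is that the mutant's xylan is easier to bind. Reduced acetylation, altered substitution, or less lignin or cellulose could all do that in untreated sections. LM10 also recognizes nonreducing chain ends, so more numerous, shorter chains could raise the signal.

Development comes next, because a dwarf at six weeks may have fibers at a different stage. A real local increase remains possible, particularly if fibers make up less of the mutant stem.

I would relabel neighboring sections from both genotypes with and without 0.1 M KOH for an hour, rinsing to neutral before blocking. If wild type catches up, masking by acetate or other alkali-sensitive features is likely. If the gap persists, run LM11 and LM28, since an increase confined to LM10 points toward altered structure. Include controls without primary, and treat each plant as one replicate.

Stain spare sections with toluidine blue and phloroglucinol to compare wall thickness and lignin, ideally in stems matched for stage. Collapsed vessels would suggest a secondary wall defect and help narrow your gene search.

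Claiming more xylan would take sugar analysis of dissected fibers. For now, you can report "increased LM10 epitope detection in interfascicular fibers."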